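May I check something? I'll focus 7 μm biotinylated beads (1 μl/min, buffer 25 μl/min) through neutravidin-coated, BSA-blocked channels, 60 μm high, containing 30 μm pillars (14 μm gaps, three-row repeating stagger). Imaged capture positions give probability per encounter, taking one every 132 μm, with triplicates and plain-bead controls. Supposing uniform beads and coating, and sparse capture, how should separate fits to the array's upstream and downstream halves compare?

If the fitted probability proved wrong despite consistent triplicates and clean plain-bead controls, I would look first at the assumed encounter rate. Those controls test reproducibility and specificity, but neither shows that a bead meets a pillar every 132 μm. Staggered pillars can act as a deterministic lateral displacement array, bumping beads sideways at every row. That could triple the encounters and eventually carry your focused stream to a wall, making the halves differ.

Your beads would have to exceed the critical diameter for this to happen. With 14 μm gaps and a one-third shift per row, that is roughly 11 to 12 μm, so 7 μm singlets are comfortably below it. They should zigzag with the laminar flow, with little net sideways drift, repeating their path every three rows. At a 44 μm pitch, that is your 132 μm. Diffusion is far too slow to scramble those paths. Even if the true number of contacts per repeat differed somewhat from one, it would rescale both halves' estimates equally.

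The other thing plain beads cannot reveal is obstruction by captured beads, since each spans half a gap and could divert or trap later arrivals. This would affect the upstream half most, but an appreciable fraction of the gaps along the stream would have to be occupied. With sparse capture, the effect should be small.

The two halves should therefore give the same capture probability per encounter, within counting error. Counts will fall downstream, by a factor of (1 − p) per repeat, because fewer beads remain, but the slope of log counts against distance should stay the same. Give each half its own amplitude, or normalise to the beads entering it, allowing for those that leave uncaptured. The downstream estimate will be less precise, but should show no systematic shift.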